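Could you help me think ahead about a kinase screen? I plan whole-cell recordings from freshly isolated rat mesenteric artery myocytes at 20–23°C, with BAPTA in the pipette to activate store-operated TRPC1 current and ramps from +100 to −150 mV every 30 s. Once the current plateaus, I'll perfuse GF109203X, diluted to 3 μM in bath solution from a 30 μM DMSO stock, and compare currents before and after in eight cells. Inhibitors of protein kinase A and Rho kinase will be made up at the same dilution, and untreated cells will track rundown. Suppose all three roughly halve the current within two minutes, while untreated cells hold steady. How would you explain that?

Start with what the three solutions share. Going from a 30 μM stock to 3 μM is only a tenfold dilution, so each contains 10% DMSO. That is about 1.4 M, against roughly 14 mM at the customary 0.1%. It takes your bath from about 300 to something like 1,700 mOsm, and dilutes the bath ions by a tenth as well.

Could that halve a current? Easily. DMSO crosses membranes, but water moves faster, so the cell will shrink abruptly before equilibrating, while the pipette keeps supplying DMSO-free solution. At this concentration DMSO also perturbs the bilayer and channel gating, lowers solution conductivity, and can change the seal and access resistance. These effects develop in seconds to a minute or two, so with one ramp every 30 s you couldn't separate them from kinase inhibition by timing. Your untreated cells make rundown unlikely, but they never meet the solvent.

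A real kinase contribution is plausible, particularly for GF109203X, since protein kinase C supports TRPC1 opening in these cells. But three different kinases would each have to sustain a similar share of the current, and protein kinase A is generally inhibitory for these channels, so blocking it should, if anything, increase the current. Shared off-target inhibition is possible at micromolar doses, but is a much less economical explanation than molar solvent.

I would attribute the common halving to the 10% DMSO and draw no conclusion about any of the kinases. Make stocks at 3 mM or higher, so that 3 μM carries no more than 0.1% DMSO, and keep that same solvent concentration in the baseline bath and time controls. Try 10% DMSO alone on a few cells while watching access resistance and leak. I expect it to reproduce much of the drop, and any real protein kinase C dependence should show up with the corrected stocks.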